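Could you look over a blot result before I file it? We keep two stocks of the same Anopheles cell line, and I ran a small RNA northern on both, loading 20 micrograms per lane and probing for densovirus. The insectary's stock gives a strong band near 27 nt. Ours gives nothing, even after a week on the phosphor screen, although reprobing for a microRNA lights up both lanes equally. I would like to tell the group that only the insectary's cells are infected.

Hold that announcement and run densovirus PCR on DNA from each stock, with two viral amplicons, a host gene, and positive and water controls. Your blot detects only small RNAs the cells have made. Persistently infected mosquito cells can make essentially none from densovirus, even when another stock of the line makes plenty. The microRNA band vouches for loading and transfer, but no exposure will reveal RNA that was never produced. Call your stock undetermined for now. If PCR confirms the virus, report it as infected despite the blank lane.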